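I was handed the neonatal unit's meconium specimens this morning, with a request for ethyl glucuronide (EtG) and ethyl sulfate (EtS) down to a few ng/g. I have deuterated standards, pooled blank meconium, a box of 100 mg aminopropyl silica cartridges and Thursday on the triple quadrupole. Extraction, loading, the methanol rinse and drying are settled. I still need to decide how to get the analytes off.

I must make my first eluent in acetonitrile, using 5 parts of 25% ammonium hydroxide to 95 parts solvent. One millilitre frees EtS and leaves EtG bound. Methanol would be my habit, but would bring off both with the interferences.

With that done, I can discard those interferences in 1 mL of 1% methanolic formic acid without losing EtG. After 1 mL methanol and drying, I will collect EtG in 1 mL of 3% methanolic formic acid. I will evaporate the eluates separately, and check every fraction from my spiked pool first.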